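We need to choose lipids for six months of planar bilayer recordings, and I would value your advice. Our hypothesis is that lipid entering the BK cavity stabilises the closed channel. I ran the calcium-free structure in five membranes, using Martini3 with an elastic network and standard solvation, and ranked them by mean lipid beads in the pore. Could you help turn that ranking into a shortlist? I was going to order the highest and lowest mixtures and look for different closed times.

Hold the order until you know whether the ranking survives drying the pore. This channel usually dewets in atomistic simulations, yet your model may have stayed hydrated. Removing water can increase lipid entry sharply and level out differences between membranes.

First, measure cavity water and split your lipid counts into heads and tails. A few headgroups among water are no evidence of a plug.

Next, rerun every membrane wet and dry, all with backbone restraints near 1 kJ/mol/nm². For the dry set, clear the cavity and keep water out with an inverted spherical flat-bottomed restraint. In GROMACS, start with a radius of −1.1 nm and put every water's reference position at the cavity centre. Adjust size and stiffness until just the cavity remains empty. Collect tens of microseconds per condition over independent builds.

Then make two rankings. Favour mixtures whose tail occupancy differs beyond replica error when dry, the tentative model of full closure. If they differ only when wet, your prediction may concern an intermediate. That assignment has little evidence behind it, and forced drying cannot predict how often dewetting occurs.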